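Replacing a cysteine lets a biochemist ask what that one side chain does. In the enzyme AMPK, made in bacteria, one such replacement also removes a self-added phosphate that supports drug binding. Possibly the cysteine must oxidise for that phosphate to be added. The mutant can look faulty when it works.

Or take a bacterial kinase that regulates sugar polymer production. Changing its tail tyrosines to phenylalanine blocks phosphorylation, but probably also separates neighbouring subunits, so you can infer the regulation backwards. In each case, an unplanned second change gets into the answer. Now consider a screen.

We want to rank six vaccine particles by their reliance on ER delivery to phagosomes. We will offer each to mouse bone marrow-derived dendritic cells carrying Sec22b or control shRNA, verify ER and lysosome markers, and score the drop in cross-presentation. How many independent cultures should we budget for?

Notice that the score gives a single meaning to a missing part. When several processes depend on that part, their failures are combined, and replication just measures the mixture more precisely. Our hairpin is the substitution, and a particle sensitive to its side effects could be wrongly ranked as ER-dependent.

The side effect to know about is that Sec22b shRNA can all but remove storage endosomes containing IRAP and syntaxin 6, while our chosen markers stay normal. Cells lacking just IRAP mature their phagosomes early and cross-present poorly. How much this contributes after knockdown is unknown. So begin with a pilot, plotting both markers against residual Sec22b in every imaged cell. If they are depleted, budget for IRAP-knockout cells and phagosomal calnexin measurements alongside the screen. Then set the replicate number from the variation between cultures.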